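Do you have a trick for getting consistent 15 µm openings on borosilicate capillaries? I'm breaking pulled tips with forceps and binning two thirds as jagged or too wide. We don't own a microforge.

Try scoring glass against glass instead of pinching with forceps. Pull a long, gradual taper so that small errors in position barely change the diameter.

- Hold the capillary in modelling clay under a microscope with an eyepiece graticule. For a 15 µm bore, aim for roughly 20 µm outside on thin-walled glass, or 25 to 30 µm on standard wall.
- Stroke a second pulled pipette lightly across that spot, then push just beyond it to snap off the tip. A ceramic scoring tile also works, especially on wider tapers.
- Break slightly small, since you can always trim again.

If the edges remain ragged, grind undersized tips on wet, fine lapping film on a slowly rotating disc, then flush them. If you only need a few dozen, buy pre-pulled pipettes.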